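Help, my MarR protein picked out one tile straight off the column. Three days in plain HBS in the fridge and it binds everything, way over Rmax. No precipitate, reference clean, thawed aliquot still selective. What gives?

Your fridge sample has most likely oxidised into soluble multimers, since plain HBS has no reducing agent. Check the sequence, as even one cysteine per monomer can link neighbouring dimers through disulfides. Clumps carrying many DNA-binding domains can grip any DNA and add far more mass than a dimer, which would explain exceeding Rmax. They needn't precipitate or stick to a DNA-free reference.

To check, run the fridge and thawed samples on SDS-PAGE with and without reducing agent, and compare them by analytical gel filtration or DLS if you can.

- Extra high bands that vanish on reduction point to disulfides. Before trying dilution, salt or competitor, give it an hour with 5 mM DTT and rescreen with fresh 1 mM DTT in the running and dilution buffers. If selectivity returns, oxidation was probably the cause.
- Identical gels but larger species in solution mean noncovalent aggregation, which is also the answer to favour if there are no cysteines. Try storing it with 300 mM NaCl and 10% glycerol.
- A smaller band means proteolysis, which is less likely but would call for inhibitors and another purification step.

The thawed aliquot shows that your chip and original hit are fine, so after testing I'd bin the fridge stock and disregard its data. Keep single-use aliquots at −80 °C, thaw one on the day and spin it hard for ten minutes. If it has cysteines, purify and store it with 1 mM TCEP and keep DTT in both SPR buffers, since little TCEP remains after dilution. Include your hit and a negative tile at both ends of each run to catch any deterioration.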